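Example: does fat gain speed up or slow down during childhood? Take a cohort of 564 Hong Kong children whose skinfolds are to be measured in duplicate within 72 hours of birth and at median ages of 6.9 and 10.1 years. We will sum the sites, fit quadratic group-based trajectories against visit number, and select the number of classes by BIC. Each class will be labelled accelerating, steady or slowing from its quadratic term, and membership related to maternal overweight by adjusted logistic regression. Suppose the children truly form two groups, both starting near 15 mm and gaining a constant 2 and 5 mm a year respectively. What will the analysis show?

Follow one child through your schedule. She gains fat at a constant rate for 6.9 years before her second measurement, then for only 3.2 years before her third. Your model treats those waits as equal steps. That would be harmless if the intervals were similar, but the first is more than twice the second.

Your slower group will measure about 15, 28.8 and 35.2 mm, gaining 13.8 and then 6.4 mm. Your faster group will measure 15, 49.5 and 65.5 mm, gaining 34.5 and then 16 mm. Against visit number, the quadratic coefficients are half the differences between successive gains, about −3.7 and −9.25. With 564 children, that curvature should be unmistakable.

Variation in age within each visit matters less. Being measured six months late adds only 1 or 2.5 mm, against group separations of about 21 and 30 mm. It could encourage BIC to add a class, but should not obscure the main split.

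Your analysis will most likely recover the two groups and wrongly label both as slowing, with the faster group appearing to slow more sharply. The maternal overweight odds ratio can still validly compare faster with slower gain, but it says nothing about deceleration. Fit against each child's actual age instead, and you should get slopes near 2 and 5 mm a year, quadratic terms near zero, and two steady classes.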